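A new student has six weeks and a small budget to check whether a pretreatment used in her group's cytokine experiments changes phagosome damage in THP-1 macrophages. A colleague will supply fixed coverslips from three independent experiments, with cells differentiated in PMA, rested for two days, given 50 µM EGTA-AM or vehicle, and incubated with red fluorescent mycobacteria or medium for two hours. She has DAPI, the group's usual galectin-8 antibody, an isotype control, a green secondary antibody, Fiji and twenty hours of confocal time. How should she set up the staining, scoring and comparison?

Galectin-8 gathers on glycans exposed when a phagosome ruptures, so the natural measure is the fraction of intracellular bacteria carrying a galectin-8 ring or patch. Calcium chelation could alter uptake, which would make puncta per cell misleading, but scoring per bacterium or clump largely removes that risk. Galectin binding does not require calcium, so EGTA-AM is unlikely to disable the marker itself.

The pretreatment might also injure lysosomes independently of infection, but the uninfected coverslips will show that. Nonspecific staining and red bleed-through should be apparent on infected isotype controls. Two hours may yield few damaged phagosomes, depending on the strain, although several hundred bacteria per condition should reveal a substantial change. None of these concerns justifies new reagents or infections.

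The routine experiment can therefore go ahead. Coverslips from each experiment should be stained together using the group's usual permeabilisation, blocking and antibody dilution, followed by green secondary and DAPI, with an infected coverslip reserved for the isotype. On coded slides, about ten fields per condition should be chosen without viewing green and acquired as sequential z-stacks at fixed settings. Roughly 120 stacks should fit comfortably within twenty hours. In Fiji, red objects lying within the cell's diffuse cytoplasmic staining are scored blind against a fixed threshold for local green enrichment, aiming for 200 to 300 per infected condition in each experiment. The same images give bacteria per cell and puncta per uninfected cell. The comparison is the percentage positive with EGTA-AM versus vehicle, shown as three paired values with the mean difference and confidence interval. The result describes damage visible at two hours, reflecting both injury and repair, and a small effect may remain unresolved.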